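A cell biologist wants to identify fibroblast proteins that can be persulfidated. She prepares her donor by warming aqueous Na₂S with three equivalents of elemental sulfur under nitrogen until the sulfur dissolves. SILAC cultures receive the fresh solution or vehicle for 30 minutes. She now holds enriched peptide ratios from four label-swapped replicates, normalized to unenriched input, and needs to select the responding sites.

Select sites in the usual way, requiring cysteine peptides quantified in three replicates, a 1.3-fold increase, and p ≤ 0.05 in a one-sample t-test of log ratios.

Extra caution applies to brief pulses of sulfide alone, which can leave nearly every site unchanged. Such salts can raise total persulfidation in some cells over an hour or more, but experience varies for untested reasons, so users should pilot them beside polysulfide. Here, dissolving sulfur in Na₂S has already produced polysulfide, which modifies reduced thiols directly. The ordinary comparison with vehicle answers her question.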